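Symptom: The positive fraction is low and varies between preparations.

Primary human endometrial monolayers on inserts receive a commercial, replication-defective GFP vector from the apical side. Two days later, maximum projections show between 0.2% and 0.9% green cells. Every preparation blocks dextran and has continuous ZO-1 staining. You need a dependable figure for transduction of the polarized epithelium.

Averaging these percentages could credit the polarized epithelium with signal from cells that were never part of it. Unpolarized cells can lie on an intact barrier and display receptors normally hidden basolaterally. Projections flatten them into the sheet, and using only the top slices increases their share.

Remedy: Add nuclear and E-cadherin stains, use a mounting spacer, and image preselected fields through their whole depth at confocal intervals of 1 µm or less. Define the sheet with GFP switched off, then inspect each green cell in both orthogonal planes. Accept it as integrated only if it sits among its neighbors and shares their junctional belt. Express these cells as a percentage of all integrated cells, keeping separate totals for overlying and uncertain ones.

If most positives lie on top: They may still reflect real entry followed by expulsion. Look for fewer overlying cells on unexposed inserts, positives within the sheet at earlier times, and green cells in apical washes. Together, these point to extrusion, in which case the integrated count understates entry.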